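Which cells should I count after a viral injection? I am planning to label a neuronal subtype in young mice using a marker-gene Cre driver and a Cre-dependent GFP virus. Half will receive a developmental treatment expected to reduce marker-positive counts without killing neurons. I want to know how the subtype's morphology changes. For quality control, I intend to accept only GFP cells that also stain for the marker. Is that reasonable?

That filter could remove the very neurons your treatment changes. Prenatal valproate or poly(I:C) leaves extra neurons in neonatal mouse prefrontal cortex with no detectable parvalbumin or cholecystokinin, although they contain Cre driven by those genes. They can activate a Cre-dependent virus, and your rule would reject them as leak.

I would not take it for granted that your driver and region behave alike. Collect about three animals per group at the age you intend to inject. Stain for Cre protein with the marker protein, and separately with the marker transcript. You are looking for an unchanged number of Cre cells, of which a larger share lack the marker after treatment.

If Cre disappears too, move the injection earlier or use a permanent lineage label. If it holds, run a pilot injection at that age, including Cre-negative animals to measure actual leak. Some labeled cells may lack the marker even in controls, so assign only the surplus to treatment. For your protocol, drop the filter, count every GFP cell, and record marker status afterward.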